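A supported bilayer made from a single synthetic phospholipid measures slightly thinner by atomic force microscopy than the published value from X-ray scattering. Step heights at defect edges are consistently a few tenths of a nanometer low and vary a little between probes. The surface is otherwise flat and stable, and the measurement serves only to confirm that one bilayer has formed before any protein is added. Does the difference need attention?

No, a shortfall of a few tenths of a nanometer is normal. The tip compresses the bilayer slightly, by an amount that depends on its radius and the force, which explains the variation between probes. AFM and X-ray scattering also define the bilayer's boundaries differently.

A flat, stable surface with steps of roughly 4 to 5 nm, depending on the lipid, confirms a single bilayer, since a second would add several nanometers. Go ahead and add the protein, using the lowest stable force and keeping the same probe and buffer for the before and after images.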